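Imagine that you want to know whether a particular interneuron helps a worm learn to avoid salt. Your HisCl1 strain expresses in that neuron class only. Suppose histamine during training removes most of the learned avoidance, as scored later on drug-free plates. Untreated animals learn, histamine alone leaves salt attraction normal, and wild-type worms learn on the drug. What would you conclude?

You should take the result at face value. Narrow drivers can fool us when learning survives. That happens with AIA in aversive butanone learning, where a broad line, followed by removal of its channel from AIA, exposes a role that restricted lines miss.

But look at our salt example. The narrow line already loses learning, and the controls tie that loss to histamine acting on the channel. A broader driver would only add cells to sort out. Keep the specific strain and conclude that this interneuron contributes to salt avoidance learning.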